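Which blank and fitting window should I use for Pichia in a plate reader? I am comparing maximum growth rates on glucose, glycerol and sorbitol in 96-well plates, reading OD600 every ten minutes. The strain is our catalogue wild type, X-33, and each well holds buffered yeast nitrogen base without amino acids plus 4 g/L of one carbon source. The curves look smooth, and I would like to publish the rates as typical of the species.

Use cell-free medium as the blank and fit the straight part of ln(OD) against time, but change the medium first. Despite its label, X-33 has a faulty His4 enzyme (C557G), so slow histidine synthesis may cap your rates and hide differences between substrates. Repeat with 40 mg/L L-histidine in both the starter and the wells, checking that 80 mg/L is no faster. For values representing the species, use the unmutagenized ancestor Y-11430 (CBS7435). X-33 retains over 70 additional mutations from its parent GS115, whatever you feed it.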